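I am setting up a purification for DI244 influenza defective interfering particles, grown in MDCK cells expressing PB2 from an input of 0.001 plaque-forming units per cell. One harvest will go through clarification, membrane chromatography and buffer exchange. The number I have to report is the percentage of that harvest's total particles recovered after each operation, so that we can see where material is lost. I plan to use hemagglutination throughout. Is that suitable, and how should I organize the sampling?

Hemagglutination is suitable. It misleads when people use it to match separately produced DI244 batches for antiviral strength, because a very low production input can give a normal titer with much weaker interference. You are following the total particles of a single harvest through purification. That count does not depend on which segments the particles carry, so the usual balance answers your question.

1. Mix the harvest, record its volume and set aside a starting sample.
2. At each operation, record the volume of every stream and sample it. Include the chromatography flow-through, washes and eluate, and the permeate from buffer exchange, since these show where particles go.
3. Keep the samples under the same conditions and assay them together, using one red cell preparation. Run duplicate dilution series with a buffer-only control.
4. Check that the elution buffer alone does not disturb red cell settling. If it does, dilute or exchange those samples into assay buffer and allow for the volume change.
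5. Convert each endpoint to hemagglutination units per milliliter and multiply by the stream's volume to obtain total units. Concentrations alone would make a small eluate look better than it is.
6. Calculate step recovery as 100 times the total units in the product, divided by the total units entering that step. For overall recovery, divide by the total in the starting harvest instead.
7. Add up the product and waste streams for each operation. A shortfall suggests material retained on the equipment or otherwise unaccounted for.

A twofold dilution series gives coarse endpoints, so use staggered starting dilutions where you need to resolve smaller losses. Report the step and overall percentages as particle recovery, and begin optimizing the operation that loses the most.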